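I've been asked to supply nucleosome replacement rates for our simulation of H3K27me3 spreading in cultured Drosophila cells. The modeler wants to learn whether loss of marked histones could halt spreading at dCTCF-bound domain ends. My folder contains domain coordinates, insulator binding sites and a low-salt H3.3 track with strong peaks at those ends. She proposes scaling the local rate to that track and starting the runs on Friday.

That scaling would build in a fast-exchange barrier where exchange is probably slower. H3.3 and metabolic labeling agree at GAF sites, but at dCTCF boundaries H3.3 rises as labeling falls below neighboring chromatin. I need CATCH-IT data for our line. I'll average dCTCF boundaries separately, compare labeling at the H3.3 peak with its flanks, account for nucleosome occupancy, and use that to guide relative rates. Meanwhile, I'll give her unchanged and reduced rates, marked as assumptions. The evidence covers one cell line and supplies neither an effect size nor a boundary mechanism.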